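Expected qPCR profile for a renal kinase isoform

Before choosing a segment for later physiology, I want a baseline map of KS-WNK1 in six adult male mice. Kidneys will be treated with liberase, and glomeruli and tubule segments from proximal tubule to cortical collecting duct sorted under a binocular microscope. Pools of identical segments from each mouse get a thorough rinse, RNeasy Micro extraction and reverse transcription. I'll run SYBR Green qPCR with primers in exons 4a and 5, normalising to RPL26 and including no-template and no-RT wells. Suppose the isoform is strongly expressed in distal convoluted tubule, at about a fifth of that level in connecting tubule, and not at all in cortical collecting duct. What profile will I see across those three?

I start with what the primers see. Exon 4a is specific to KS-WNK1, so long WNK1 should not contribute, and spanning the junction to exon 5, with no-RT wells, covers genomic DNA.

My main worry is carryover from distal convoluted tubule. To create the connecting tubule signal by itself, it would have to supply about a fifth of that pool's RNA. Their boundary is gradual, so a little mixing is plausible, but 5% would only move the reading from 20% to about 24%. Collecting duct does not adjoin distal convoluted tubule, and sorting and rinsing should remove most loose fragments and released RNA. Even 1% distal tubule, or 5% connecting tubule, would give only about 1% of the peak signal. That is detectable but would not reshape the profile.

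RPL26 could vary somewhat between segments, but it would need a roughly fivefold difference to erase the first step, which seems unlikely in these neighbouring epithelia.

I therefore expect about 100 in distal convoluted tubule, about 20 in connecting tubule, roughly 2.3 cycles later after normalisation, and zero or a trace in cortical collecting duct. I would not read a late trace as real expression, and I would choose distal convoluted tubule for the physiology.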